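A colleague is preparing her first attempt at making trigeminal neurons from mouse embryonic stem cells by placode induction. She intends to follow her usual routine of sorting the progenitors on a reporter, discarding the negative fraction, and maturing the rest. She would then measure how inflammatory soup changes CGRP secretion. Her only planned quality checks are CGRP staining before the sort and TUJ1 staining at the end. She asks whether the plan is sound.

She should keep an unsorted culture as her default and test the sort against it before committing. In human iPSC-derived trigeminal placode cultures, neurons largely lose CGRP once they are picked away from the neighboring flat cells, while replating the whole culture preserves expression and soup-evoked release. This is not established for mouse cells, but her sort would likewise remove anything the neighbors supply.

Her checks would miss such a loss. Staining before the sort says nothing about what persists, and neurons without CGRP still express TUJ1.

She should dissociate one differentiation, sort half, and plate both halves at the same density on the same matrix in the same medium. After one to two weeks, she should stain both for CGRP and TUJ1. When the neurons are mature, she should compare soup-evoked release per neuron, keeping any forskolin equal across conditions.

If both halves retain expression and release, she can sort freely. If neither does, she should examine the induction and the assay. If only the unsorted half does, she should use mixed cultures.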